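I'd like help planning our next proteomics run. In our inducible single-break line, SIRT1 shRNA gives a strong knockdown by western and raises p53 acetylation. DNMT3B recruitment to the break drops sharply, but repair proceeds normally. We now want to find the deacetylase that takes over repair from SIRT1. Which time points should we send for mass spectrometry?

Hold the proteomics until you know that anything takes over. Leftover SIRT1 could still supply the break, and repair might need less of it than DNMT3B recruitment does.

First measure SIRT1 and H4K16ac beside the cut by chromatin immunoprecipitation, from before induction through completed repair. Compare IgG-subtracted percent input with non-targeting shRNA cells, normalizing acetylation to total histone. Weak or late recruitment followed by deacetylation suggests SIRT1 is still active. In that case, switch to a degron or knockout and repeat these measurements. Search for a substitute only if repair survives demonstrated local loss.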